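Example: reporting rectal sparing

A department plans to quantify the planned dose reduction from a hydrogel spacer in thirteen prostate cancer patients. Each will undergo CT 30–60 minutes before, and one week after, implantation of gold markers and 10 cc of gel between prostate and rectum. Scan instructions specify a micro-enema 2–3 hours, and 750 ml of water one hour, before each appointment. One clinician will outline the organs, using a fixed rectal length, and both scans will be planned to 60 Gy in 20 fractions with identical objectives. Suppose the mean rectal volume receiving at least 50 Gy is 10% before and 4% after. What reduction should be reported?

I'm comparing two plans in each of the same patients, so I want to know whether anything besides the gel could move the rectal volume receiving at least 50 Gy from 10% to 4%.

My first thought is rectal filling, because the endpoint is a percentage and a larger outlined rectum would lower it without sparing any tissue. With the irradiated volume unchanged, though, the rectum would have to be two and a half times larger on the second scan. Both appointments use the same enema and drinking instructions, and one clinician outlines a fixed length. I'd expect some variation between days, but no systematic change approaching that size.

Next I wonder about the procedure itself, since inserting markers and gel can cause swelling or bleeding. The first scan precedes implantation, and the second allows a week for acute changes to subside. Any remaining prostate swelling should be modest, and a larger target would tend to increase rectal dose. That cannot plausibly explain the fall.

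The prescription and planning objectives are identical, and 10 cc of gel typically creates roughly a centimetre of separation where the dose gradient is steep. A substantial reduction in the high-dose rectal volume is what I would expect from that geometry.

I would report that mean planned rectal V50 fell from 10% to 4% after spacer placement, an absolute reduction of 6 percentage points and a relative reduction of 60%, in thirteen patients planned to 60 Gy in 20 fractions.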